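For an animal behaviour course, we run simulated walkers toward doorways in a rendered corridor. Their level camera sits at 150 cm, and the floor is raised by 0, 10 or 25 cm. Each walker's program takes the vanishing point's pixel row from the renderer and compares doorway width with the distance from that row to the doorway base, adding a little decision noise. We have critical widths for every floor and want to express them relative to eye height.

The walkers take their reference row directly from the renderer. Human viewers of a picture may locate eye level away from the vanishing point and shift it with the floor, which makes separate measurement necessary. These programs cannot do so, and geometry gives the right denominator.

With focal length f in pixels, doorway distance D and floor rise r, critical width A spans fA/D pixels. The base lies f(150 − r)/D pixels below the reference row. Dividing gives A/(150 − r), so divide your widths by 150, 140 and 125 cm respectively.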